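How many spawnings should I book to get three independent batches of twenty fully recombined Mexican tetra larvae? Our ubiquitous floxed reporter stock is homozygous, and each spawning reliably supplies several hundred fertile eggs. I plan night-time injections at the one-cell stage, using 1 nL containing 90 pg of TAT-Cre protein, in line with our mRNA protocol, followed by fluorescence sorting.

Best answer: Egg supply is the usual worry, but several hundred carriers per spawning is ample. Your timetable depends more on a dose inherited from a reagent that keeps producing. Translation turns a little RNA into a continuing stream of enzyme, and a single shot of protein probably needs to be much bigger to compensate.

In zebrafish, 90 pg of TAT-Cre converts nothing visibly. If tetras are similar, you could lose all three nights and blame the clutches.

Book four spawnings provisionally, and spend the first on dose. Zebrafish need about 1 ng, or 1 nL at 1 µg/µL, for a yield of two thirds healthy and fully converted, with mostly mosaics at half that. Your yield is unknown, so compare 0.5, 1, 2 and 5 ng against mock injections. Take the dose with the best fraction of healthy larvae lacking the original colour, divide twenty by that fraction, and add a margin. If it matches zebrafish, inject forty eggs on each remaining night.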